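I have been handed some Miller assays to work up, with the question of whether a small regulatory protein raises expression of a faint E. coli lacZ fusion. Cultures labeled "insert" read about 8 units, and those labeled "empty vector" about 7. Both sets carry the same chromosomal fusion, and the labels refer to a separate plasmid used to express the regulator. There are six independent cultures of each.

These low readings would worry me if the insert sat in front of lacZ. DNA placed there can change the background and conceal a weak promoter, so I would need a −10 point mutant of that fragment as my baseline.

Here the insert is on another molecule, and the reporter and its junctions are identical throughout. Empty vector is the right control for adding the regulator. I will subtract its mean, calculate a Welch confidence interval, and report that as the regulator's effect on expression of the fusion.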